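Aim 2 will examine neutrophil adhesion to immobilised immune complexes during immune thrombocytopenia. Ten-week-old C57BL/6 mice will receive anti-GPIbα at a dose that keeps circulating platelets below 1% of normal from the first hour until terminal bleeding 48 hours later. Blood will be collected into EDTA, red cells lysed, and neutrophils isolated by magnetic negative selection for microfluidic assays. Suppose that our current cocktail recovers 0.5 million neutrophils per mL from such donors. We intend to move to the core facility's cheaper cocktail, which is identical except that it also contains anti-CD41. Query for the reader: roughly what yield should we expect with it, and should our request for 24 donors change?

The way an added anti-CD41 could cost you neutrophils is through platelets stuck to them. In ordinary mouse blood, platelet-neutrophil complexes form in the circulation and during handling, and an antibody against platelets can drag the whole complex onto the magnet. Your current cocktail would keep those cells, so the issue is how many such complexes your particular donors will supply.

With platelets below 1% of normal, there should be very few. Platelets normally outnumber neutrophils by roughly a thousand to one, so some remain even after depletion, but encounters will be at least a hundredfold rarer. Collection into EDTA also suppresses the calcium-dependent P-selectin binding and the integrin binding that would build complexes in the tube, leaving little opportunity for them to form before lysis and washing.

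The earlier history deserves a thought, because anti-GPIbα can activate platelets as it clears them, and neutrophils might pick up platelets or fragments during that first hour. However, circulating mouse neutrophils turn over in well under a day, so the cells you collect at 48 hours will overwhelmingly have entered the blood after depletion. Any platelet material already ingested is inaccessible to the cocktail. Continuing platelet production and destruction could supply some fragments, but probably too few to remove a substantial share of cells.

Nor should the antibody capture neutrophils directly, since CD41 detected on mature neutrophils mostly comes from attached platelets. Effects of the disease model on neutrophil counts, along with losses during lysis, are already included in your figure of 0.5 million, which comes from the same kind of donor and an otherwise identical procedure.

Expect about 0.5 million neutrophils per mL, essentially unchanged. Move to the cheaper cocktail and keep the request at 24 donors. I am fairly confident that any difference will be small beside normal variation between mice.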